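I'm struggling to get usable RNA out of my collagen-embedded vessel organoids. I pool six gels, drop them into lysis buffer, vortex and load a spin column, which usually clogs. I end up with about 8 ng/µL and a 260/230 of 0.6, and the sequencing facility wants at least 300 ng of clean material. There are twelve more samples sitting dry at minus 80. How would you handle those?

I'd switch to TRIzol with mechanical homogenisation, followed by a column cleanup. Undissolved collagen is probably clogging the column, trapping RNA and retaining guanidine, which lowers the 260/230. Try it on spare gels or your least precious sample first.

Keep the samples on dry ice and add 1 mL of TRIzol per 100 µL or less of gel, splitting larger pools. Immediately bead-beat or use a rotor-stator until no pieces remain. Avoid collagenase now, because RNA degrades as the tissue thaws.

Leave for five minutes, spin at 12,000 g for ten minutes at 4°C, and transfer the supernatant. Add 200 µL of chloroform per mL, shake, and spin for 15 minutes. Take the aqueous phase well clear of the interface, mix with an equal volume of 70% ethanol, and load each sample onto one micro column. Treat with DNase, add an extra ethanol-based wash, spin dry, and elute in 15 to 20 µL.

Measure by Qubit and check integrity on a TapeStation or Bioanalyzer, as NanoDrop ratios are unreliable at 8 ng/µL. You need 20 ng/µL in 15 µL, so your existing preps may be close once cleaned and concentrated.

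If the trial still falls short, ask about a low-input library before extracting the rest. Many work with 10 ng or less, but use the same method for every sample.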